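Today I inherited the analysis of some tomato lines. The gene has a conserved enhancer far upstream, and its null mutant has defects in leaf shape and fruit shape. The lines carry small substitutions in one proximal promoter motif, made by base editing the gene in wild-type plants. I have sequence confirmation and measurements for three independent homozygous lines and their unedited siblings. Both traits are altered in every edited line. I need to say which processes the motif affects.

Could the motif's role be exaggerated? That happens when a rescue construct carries an enhancer trimmed so tightly that any further loss makes it fail. These substitutions are in the native gene, where the enhancer retains all its flanks and its spacing, so testing longer fragments would answer nothing.

I will compare each line with its unedited siblings, trait by trait, and report effect sizes with confidence intervals. Agreement among independent lines argues against stray edits. I can take the ordinary reading that the motif contributes to both leaf and fruit shape.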